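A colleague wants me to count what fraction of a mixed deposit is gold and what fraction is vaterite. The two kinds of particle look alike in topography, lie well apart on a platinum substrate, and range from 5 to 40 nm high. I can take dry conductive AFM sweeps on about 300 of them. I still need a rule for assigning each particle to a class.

I'd be using current as an identity label, while the electrode spacing shrinks to a few nanometres for some objects. A label like that works only where the negative class really gives a negative reading, and at close spacing it may not. Short vaterite particles could show current from the platinum beneath and be counted as gold. That would inflate the gold fraction and invent an enrichment of gold among the smallest particles.

Unexplained leakage can blur conductors and insulators up to heights near 20 nm, so excluding only the tunnelling range isn't enough. Since other labs report mixed results, including much lower limits, I shouldn't borrow anyone's number.

I'll first make separate deposits of pure vaterite and pure gold on platinum, spanning 5–40 nm, and vacuum-dry them overnight with the mixture. Tip type and settings will stay the same. For each sweep, I'll subtract the substrate's z from the tip's contact z and plot the near-zero-bias slope against that height.

Classification starts at the height where vaterite has fallen to noise and gold is still high. Current from anything shorter won't identify it. I'll give the gold fraction only for particles above the cutoff, and list the rest as unassigned.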